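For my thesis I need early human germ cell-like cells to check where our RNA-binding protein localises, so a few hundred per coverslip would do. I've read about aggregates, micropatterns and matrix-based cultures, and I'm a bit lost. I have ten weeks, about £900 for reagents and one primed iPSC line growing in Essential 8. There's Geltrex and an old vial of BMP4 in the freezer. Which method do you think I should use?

Use the Geltrex overlay method. It starts from primed cells, takes five days, needs little BMP4 and can be done on coverslips.

- Seed about 60,000 cells/cm² on Geltrex-coated coverslips with 10 µM Y-27632. Try half and 1.5 times that too, as lines differ.
- Next day, switch to Advanced RPMI with B27, 10 ng/ml BMP4 and 2% Geltrex, mixed cold. Feed daily.
- After two days, drop the Geltrex, keep the BMP4 and add SCF, EGF and LIF (50, 50 and 10 ng/ml).
- Fix on day five and identify cells expressing both SOX17 and OCT4 or TFAP2C. Use a confocal, since the cultures become multilayered.

Before buying cytokines, check whether your line manages without them. Seed 35,000 cells/cm² and overlay about two hours later with 4% Geltrex in Essential 8, keeping Y-27632 until 24 hours after seeding. Renew the overlay daily and stain on day three. Without BMP4, a next-day overlay gives epiblast-like or amniotic cysts instead.

If you need BMP4, buy a small fresh vial, because weak stock could cost you weeks. Borrow marker antibodies if possible, as they could swallow half your budget. Allow three weeks for ordering and a pilot, four for three replicates, and the rest for imaging. Test your protein's antibody in the pilot, bearing in mind that late proteins such as DAZL and DDX4 are usually absent at this stage.

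Even a 2% yield is plenty. If two pilots fail, try aggregates after Activin A and CHIR99021 pre-induction, which are well established but need much more BMP4, plus sectioning or dissociation. Micropatterns are only worthwhile if a neighbouring lab already makes them.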